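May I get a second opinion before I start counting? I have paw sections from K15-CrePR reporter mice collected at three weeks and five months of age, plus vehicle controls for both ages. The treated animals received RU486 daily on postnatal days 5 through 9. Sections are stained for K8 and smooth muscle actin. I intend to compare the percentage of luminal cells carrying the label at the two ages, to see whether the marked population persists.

Your mice received RU486 while their glands were still forming, which suits this question. K15-CrePR gives a mixed starting population when induced in adults, where it also marks myoepithelial cells. Your animals reached adulthood long after the drug had cleared, so that concern does not apply.

Go ahead and divide labeled luminal cells by all luminal cells for each mouse, then compare the ages alongside their vehicle controls. Reports of early selectivity do vary, so confirm while counting the three-week sections that the actin-positive layer is essentially unlabeled.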